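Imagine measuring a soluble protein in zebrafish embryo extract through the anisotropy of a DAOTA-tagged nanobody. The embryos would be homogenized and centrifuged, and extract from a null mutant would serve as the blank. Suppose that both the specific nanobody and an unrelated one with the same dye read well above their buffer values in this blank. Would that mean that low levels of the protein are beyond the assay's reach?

That conclusion would be premature, as the origin of the reading shows. For a roughly spherical probe,

r = r0 / (1 + τ/θ), with θ = ηV/(kT).

Here r0 is the anisotropy without rotation, τ the fluorescence lifetime, θ the rotational correlation time, η the viscosity, V the rotating volume, k Boltzmann's constant and T the absolute temperature. DAOTA's lifetime is about 20 ns, so a free nanobody loses much of its polarization before emitting. Target binding increases V and raises r, but so does nonspecific binding, and greater viscosity also raises r. A high blank therefore shows interference without showing that it is permanent.

In HEK293T freeze-thaw lysate, such background persists after spinning, probably owing to soluble DNA and RNA, and a warm nuclease step lowers it. Embryo extract may behave differently, so test that step as follows.

1. Stay close to the cell procedure, using three freeze-thaws in PBS at pH 7.2 with 5 mM MgCl2, Triton X-100 and protease inhibitors. That procedure uses 300 µL for 1.5 × 10^7 cells.
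2. Make three aliquots. Ice one, and hold two at 37 °C for 1.5 hours, giving one of those UltraNuclease at 2 µL per estimated 10^7 cells.
3. Spin each at 20,000 × g for 20 minutes at 4 °C.
4. Measure the unrelated probe in all three and in buffer at one temperature.
5. Check in wild-type extract that the fish protein tolerates the incubation.

A decrease confined to the enzyme aliquot points to nucleic acids. Matching decreases in the warm aliquots point to the incubation itself. With no decrease, investigate incomplete digestion, other viscous material, optical background or nonspecific binding.

If the blank falls and the protein survives, adopt the whole treatment. Calibrate in treated mutant extract at the sample concentration, and judge the assay's reach by the protein concentration that reads three standard deviations above that blank.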